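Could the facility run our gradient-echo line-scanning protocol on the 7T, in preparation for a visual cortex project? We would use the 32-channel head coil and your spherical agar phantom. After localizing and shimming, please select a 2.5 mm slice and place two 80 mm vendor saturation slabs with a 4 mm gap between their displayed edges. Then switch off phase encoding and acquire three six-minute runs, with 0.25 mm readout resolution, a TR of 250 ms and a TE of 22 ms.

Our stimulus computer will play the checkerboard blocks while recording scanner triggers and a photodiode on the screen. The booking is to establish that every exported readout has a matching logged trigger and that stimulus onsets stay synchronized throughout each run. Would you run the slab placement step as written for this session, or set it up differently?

The 4 mm gap on the display will not necessarily be the width of the line you get. Saturation slabs have sloping edges whose width generally grows with slab thickness, so at 80 mm they can reach into the gap and weaken its signal. The pulses can also reduce the signal in agar through magnetization transfer. Meanwhile, the uneven transmit field at 7T may leave some outer regions poorly suppressed, and with phase encoding off, their signal adds directly into the line.

Would any of that change what this booking measures? The triggers come from the sequence timing, and the photodiode responds to the screen. A readout from a weak or contaminated line is still acquired, exported and counted. The phantom has no response to the checkerboard, so none of your synchronization evidence depends on where its signal originates. The line profile will matter when you assign signals to cortical depths, but optimizing it on a sphere would not improve this test.

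The slabs could affect timing through radiofrequency power, since two saturation pulses every 250 ms add to the SAR. The scanner checks that before starting, however, and a demand for a longer TR would be visible to us, as would an interrupted run. Keeping the slabs also means that we test the sequence you intend to use. Removing them or substituting other pulses could shift the excitation relative to the trigger.

Each six-minute run should give about 1,440 readouts. Dummy scans might produce triggers without exported data, or the sequence might trigger once per nominal image instead of once per line. The stimulus computer could also drift against the scanner clock. Those are the faults your session is designed to find, and comparing the export with the trigger and photodiode logs over three full runs should expose them regardless of slab position.

I would run the slab placement as written. I am confident that it will serve for the timing test you have booked.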